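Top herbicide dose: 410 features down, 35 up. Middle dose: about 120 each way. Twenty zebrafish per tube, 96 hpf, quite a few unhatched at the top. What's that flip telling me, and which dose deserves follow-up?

The flip most likely reflects less tissue or delayed development at the top dose, so I'd follow up the middle dose. Zebrafish normally hatch by about 72 hpf, and twenty stunted embryos aren't equivalent to twenty healthy larvae.

Check these explanations in order:

1. Lower biomass would shift most features down by a similar factor. Plot unnormalized fold changes, then apply probabilistic quotient normalization. If the imbalance largely disappears, it was mainly a global shift. Measure protein or DNA from the pellets to confirm.
2. Delay or general toxicity would leave a distinct pattern after normalization. Compare body length and heartbeat, and run untreated 48, 72 and 96 hpf fish. Resemblance to younger controls supports delay.
3. Chorions or carried-over herbicide formulation could reduce recovery or suppress ionization. Lower internal standards in top-dose samples would point here. Dechorionate and rinse all groups consistently.

The middle dose's balanced response is more likely to reveal a specific mechanism, provided those fish hatched and grew normally. Repeat it with one lower dose, recording hatching and length. If it also delays development, step down again.

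Use 8 to 12 single larvae per group so delayed and normal fish aren't blended. On a sensitive LC-MS, one 96 hpf larva can give as many usable features as a pool. This varies between labs, so first compare filtered feature counts from one, two and ten larvae, and use about six independent pools per group if singles fall short.

Prioritize features that move in the same direction at both existing doses after normalization. Keep the top dose as a toxicity reference, with hatched and unhatched fish analyzed separately.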